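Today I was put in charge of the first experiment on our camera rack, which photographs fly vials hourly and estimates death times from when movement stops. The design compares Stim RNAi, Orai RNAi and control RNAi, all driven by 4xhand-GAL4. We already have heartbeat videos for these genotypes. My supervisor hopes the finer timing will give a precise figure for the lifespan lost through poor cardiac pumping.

Hourly pictures will tell me when a fly stops moving, but I need to think about why it stops. These knockdowns also produce blistered, torn wings, presumably because the wing hearts express hand. A fly glued down by a wing would enter my data as a cardiac death, and controls with sound wings would seldom share that fate. I could end up with a very precise deficit that is about 2.5 times too big. The essential step is getting the wings off all three genotypes before they enter the rack.

1. I will collect daily and date each fly from its own eclosion, as knockdowns may emerge about a day late.
2. I will sort by sex and tally wing defects, keeping flies regardless of appearance so that I do not favor weak knockdown.
3. On eclosion day, I will snip both wings near the hinge with spring scissors, avoiding halteres, legs and thorax. Controls get the same cut and the same short CO₂ exposure.
4. Recovered flies will go in at 25 °C, ten or fewer per vial. Every three days I will change food, verify the camera's death calls and note stuck flies.
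5. I will run at least three independent cohorts of roughly 30 per genotype, and more if they disagree widely.
6. From each cohort's Kaplan–Meier curves, I will calculate wingless control median minus wingless knockdown median.

Some rack positions must go to winged siblings. Subtracting the wingless deficit from theirs gives my own estimate of the wing contribution. I need it because the 2.5 figure has thin support, only in males, and trapping remains a likely explanation without direct proof.

Finally, I will add tinC-GAL4 crosses, whose wings should be unaffected, and film their hearts. Their deficit should land near my wingless one. Earlier death with the driver that impairs contraction less would point to a noncardiac cause, which clipping alone cannot exclude. Any flight or courtship assays will need separate flies.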